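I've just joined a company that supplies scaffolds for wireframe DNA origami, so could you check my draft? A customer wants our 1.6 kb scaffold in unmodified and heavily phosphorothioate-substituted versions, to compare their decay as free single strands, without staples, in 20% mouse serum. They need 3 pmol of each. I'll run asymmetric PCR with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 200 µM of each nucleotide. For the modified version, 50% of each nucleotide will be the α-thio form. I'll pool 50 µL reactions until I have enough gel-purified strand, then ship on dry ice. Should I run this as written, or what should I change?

Three picomoles of a 1.6 kb single strand is about 1.6 µg, so I first want to see whether the scale is sensible. Each 50 µL reaction holds 1 pmol of limiting primer and 50 pmol of excess primer. That gives about a picomole of duplex template for linear amplification, and the 40 nmol of total nucleotide is ample for a few picomoles of product. Even with gel losses, pooling should get there in a manageable number of tubes.

Will the polymerase tolerate the analogues? Taq accepts α-thio nucleotides reasonably well, and half of each pool remains natural. Yield may fall, but pooling until there is enough already covers that. The proofreading component does not prevent incorporation. Preference for natural nucleotides could leave substitution below 50%, but the order is for a heavily substituted strand, with no exact fraction specified.

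I wonder more about what the serum will see. Enzymatic incorporation gives Rp linkages, which some nucleases still cut, and the remaining phosphodiesters, including the primer-derived 5′ end, offer further targets. Protection may therefore be partial. But that is what the customer is setting out to measure, and I have no reason to engineer the answer by adding end caps. With no staples involved, any weakening of hybridisation by sulfur has no folding step to spoil.

Carryover could distort a decay curve, since duplex DNA is degraded differently and free primer adds competing substrate. Gel purification separates the desired strand from both, and the two versions go through the same process. Both backbones are stable frozen, so dry ice raises no concern.

I would run it as written, pooling until there is 3 pmol of each purified strand, and ship on dry ice. I am fairly confident it will supply suitable material for the serum comparison, and I see nothing that needs changing.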